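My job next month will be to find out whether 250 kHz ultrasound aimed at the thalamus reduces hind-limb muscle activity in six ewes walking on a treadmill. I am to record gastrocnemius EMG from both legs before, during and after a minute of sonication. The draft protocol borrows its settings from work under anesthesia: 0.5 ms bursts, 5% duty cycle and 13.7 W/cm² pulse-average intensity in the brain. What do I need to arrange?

Above all, I need a dose for each ewe. Most awake ewes shake their heads or move abruptly at that borrowed setting, even when they are used to the headgear. The low duty cycle and negligible predicted heating would have reassured me wrongly. Scalp sensation or audible pulsing might be responsible, but I can fix the problem without settling that.

Before recording, I'll give each ewe about ten seconds of the planned pulsing, watch her, and reduce the output and repeat until she stays undisturbed. I'll estimate in situ intensity by multiplying the free-water value by 0.256. Most should finish near 5 W/cm², or roughly 20 W/cm² in water, though I must be ready for one to need far less.

Will there be anything left to measure? Yes, because tolerated doses still lower contralateral EMG amplitude by around 5%. For a change that small, I'll compare both legs in 30-second segments and randomize on-target, off-target and no-ultrasound sessions. I'm putting the individual dose tests on the calendar ahead of the first recording day.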